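On a quick reading, I would have taken a halved nuclear band to mean that importazole had halved a protein's entry into the nucleus. But this import blocker can also reduce the total amount of a transiently expressed protein, perhaps because expression from a plasmid requires import too. What I take from this is that a treatment can deplete the very thing used to watch its effects.

Now to my flies.

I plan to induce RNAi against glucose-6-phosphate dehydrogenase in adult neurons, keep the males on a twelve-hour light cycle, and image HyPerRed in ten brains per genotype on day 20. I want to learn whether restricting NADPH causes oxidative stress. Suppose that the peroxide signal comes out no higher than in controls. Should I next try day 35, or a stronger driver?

My indicator has to be maintained for weeks by cells that I am deliberately impairing. If they can't keep it working, I will read low regardless of the chemistry. The RNAi is my importazole, and HyPerRed my tagged protein. I could end up calling stressed neurons healthy, and either escalation might make that worse.

The match has a limit. A modest loss of protein can be divided out, but ratios mean nothing near background. And extended redox disruption can darken these sensors completely, while equally old controls fade less. The evidence is thin, and redox imbalance is only the likely culprit.

So I would go earlier, sampling days 5, 10 and 15 with sensorless brains alongside. At each age, both genotypes must be visible and respond to a challenge, starting with 600 µM peroxide and then 10 mM pyruvate. I'll count dark brains as unmeasurable. For day 20, I'll fix siblings and measure lipid damage as 4-hydroxynonenal staining over N-cadherin.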